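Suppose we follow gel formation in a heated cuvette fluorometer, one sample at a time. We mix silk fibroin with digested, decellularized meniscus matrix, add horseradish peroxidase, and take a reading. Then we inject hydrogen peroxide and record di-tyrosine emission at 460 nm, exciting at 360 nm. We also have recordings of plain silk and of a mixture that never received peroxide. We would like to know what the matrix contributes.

Run matrix alone with both enzyme and peroxide, and zero that recording at its lowest point. Why there? The reaction can lower the matrix's own fluorescence for roughly ten minutes, and more peroxide lowers it further. Your initial reading and peroxide-free cuvette both miss this loss, so subtracting either understates the gain. Locate the minimum yourself, since the evidence covers just one matrix source. Then add the subsequent rise to plain silk's gain, and compare that sum with the mixture's gain. They may disagree, because the components need not behave independently.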